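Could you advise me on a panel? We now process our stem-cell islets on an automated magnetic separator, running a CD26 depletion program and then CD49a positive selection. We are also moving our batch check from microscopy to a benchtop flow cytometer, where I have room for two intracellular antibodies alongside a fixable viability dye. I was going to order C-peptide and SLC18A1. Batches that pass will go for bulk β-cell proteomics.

Keep C-peptide, but make somatostatin its partner. Your separator relies on the same surface markers as a manual column, so δ cells can still end up in the positive fraction. They may even be its largest non-β population. With SLC18A1, they would sit anonymously in the double-negative quadrant while their proteins entered your β-cell dataset. Reports on this are mixed, so test several of your own batches.

1. Apply the viability dye, then fix, permeabilize and stain an aliquot. Set compensation and gates with single-stain and fluorescence-minus-one controls.
2. Gate tightly on live singlets, since a β cell stuck to a δ cell looks polyhormonal.
3. Express each quadrant as a share of those singlets. C-peptide-only events estimate β purity, and somatostatin-only events measure δ carryover.
4. Measure INS, GCG and SST transcripts in the CD26+, CD49a+ and unbound outputs to see where each cell type went.
5. If many events remain double-negative, run another tube for SLC18A1 and glucagon.

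Send the δ percentage with every proteomics sample, and localize important hits by co-staining before calling them β-cell proteins.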